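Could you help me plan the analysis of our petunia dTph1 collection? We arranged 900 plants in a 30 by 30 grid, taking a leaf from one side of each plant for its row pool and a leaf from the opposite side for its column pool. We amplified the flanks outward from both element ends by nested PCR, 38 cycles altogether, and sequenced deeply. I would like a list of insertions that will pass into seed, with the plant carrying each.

Those 38 cycles matter most. A junction that amplifies 90% as well as another per cycle ends with about 2% of its yield. Real insertions can therefore be faint or lack one end, and requiring two junctions or heterozygote-like depth would discard them. Each junction behaves similarly in different pools, however, so let your two leaves confirm each other.

1. Keep reads with the expected element bases beyond the primer that align from the junction.
2. Shift reverse-read starts seven bases left for the eight-base duplication, and add the two ends together. One end is sufficient.
3. Multiply each count by the mean pool total divided by its own pool's total.
4. Set a low floor from stray counts in unrelated pools.
5. Call sites above it in exactly one row and one column, even if those counts differ tenfold. The intersection identifies the plant.

Sites on one axis are probably somatic, and sites in every pool are ancestral. Scrutinize intersections of pools rich in single-axis sites. Because agreement only implies inheritance, genotype some seedlings, including families with faint or one-ended calls.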